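A peak at about 96 kDa appears when long-frozen plasma is separated by size. I've been reading that it is apolipoprotein F, which slips off low-density lipoprotein over months, even at −80°C. Anyone assaying just the lipoprotein underestimates what it originally carried. What I take from this is that collection doesn't stop a specimen's chemistry, and later states steadily replace the first.

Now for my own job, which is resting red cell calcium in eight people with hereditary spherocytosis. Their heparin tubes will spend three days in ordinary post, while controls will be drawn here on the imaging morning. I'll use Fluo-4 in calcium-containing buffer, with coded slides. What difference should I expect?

The post is my freezer, and the cells' energy reserve is what slips away. Warm red cells burn through their glucose, and probably then struggle to expel calcium. The patients could therefore look brighter whatever their disease does. The detached apolipoprotein can be added back into the total, but I have no second peak from which to reconstruct my starting value.

I need prevention: full citrate-phosphate-dextrose-adenine (CPDA) tubes, shipped at 4°C clear of the cold packs, with healthy blood in every box. Preserving fuel and membranes appears to matter more than keeping plasma calcium normal. Findings vary between labs, so I'll follow patient and control blood from fresh to 72 hours, checking hemolysis too, and accept only a delay whose drift is small beside the difference I'm seeking.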